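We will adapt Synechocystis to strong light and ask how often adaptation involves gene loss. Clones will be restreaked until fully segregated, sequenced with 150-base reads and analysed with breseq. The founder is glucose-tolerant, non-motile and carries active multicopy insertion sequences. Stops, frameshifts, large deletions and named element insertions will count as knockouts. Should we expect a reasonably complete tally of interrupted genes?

Review. Polyploidy could mask mutations, but full segregation answers that objection. What remains is that the tally depends on recognising long repeated DNA from small pieces of it. Those pieces can align to resident copies, so that a new arrival is recorded only by its footprint.

This probably underlies a breseq behaviour in Halobacterium, where an entire insertion can appear as just its duplicated target, such as "(9 bp)1→2". I suspect the same here. Your scheme would pass over that call as in frame, and undercount gene loss.

Compare all short duplications with the target lengths of your strain's elements, or look for lengths that recur at unrelated loci. Carry matches as probable kilobase-scale insertions until their structure is settled. Reads from the two flanks should enter opposite element ends if the suspicion is right, and flanking PCR with extension for several kilobases should give a clearly longer product than the founder's. Score every gene so confirmed as interrupted, whatever frame the table implies.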